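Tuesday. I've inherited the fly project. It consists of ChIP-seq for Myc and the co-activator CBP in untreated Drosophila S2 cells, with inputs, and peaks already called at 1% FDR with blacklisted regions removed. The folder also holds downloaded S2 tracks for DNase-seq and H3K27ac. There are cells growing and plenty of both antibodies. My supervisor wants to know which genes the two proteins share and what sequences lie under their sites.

Can I take these lists as they stand? The FDR says the pileups beat input, which doesn't tell me how many would hold up at the bench. Both proteins occupy open chromatin, so peaks in closed DNA are probably mostly false. They could easily be a quarter of my list, largely distal, handing me imaginary enhancers and targets.

So the essential job is to reduce each peak to its best 250 bp and keep it only if that window directly overlaps a DNase-sensitive region. I'll treat both proteins identically and save the rejects. I have an S2 map, though a close relative would have done. I wouldn't do this with a pioneer factor, a heterochromatin protein, or a treatment that remodeled chromatin.

Then I need to convince myself it worked.

First, I'll draw 1,000 size-matched random region sets from input read positions. My real overlap should be far above theirs.

Second, I'll tally losses separately for peaks centered within 500 bp of a transcription start site and for the rest. Losing most peaks would make me question the antibody or the map.

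Third, I'll randomly pick a dozen keepers, a dozen rejects, and a dozen open regions lacking peaks for qPCR in two independent ChIPs. Enrichment is the target's input-normalized level divided by the mean of two negative control regions, and at least twofold means bound. Only keepers should pass often. The peakless group tells me whether openness alone gives signal.

Fourth, rejects should be much poorer in motifs, H3K27ac, and partner overlap. If they look like keepers or often validate, I'll rethink the map or the filter.

Finally, I'll assign genes and search promoter and distal sites for motifs separately, since the variants may differ.

I'll lose some real sites. Direct testing of rejects has been sparse, and deep, replicated data may gain less, so my own qPCR matters. It can't expose cross-reactivity, though, because it uses the same antibodies.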